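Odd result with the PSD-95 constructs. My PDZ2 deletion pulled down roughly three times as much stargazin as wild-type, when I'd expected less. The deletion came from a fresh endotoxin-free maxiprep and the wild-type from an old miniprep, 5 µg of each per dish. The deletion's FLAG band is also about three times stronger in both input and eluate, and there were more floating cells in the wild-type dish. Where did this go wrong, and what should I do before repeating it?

The mismatched DNA preps are the likely culprit. Three times the bait brought down three times the stargazin, so binding per bait is about unchanged. The old miniprep probably transfected poorly, with endotoxin explaining the floating cells and RNA possibly inflating its concentration reading.

Prepare both plasmids with the same endotoxin-free kit, quantify them by fluorometry and check them on a gel. Titrate the DNA in a small transfection until the FLAG inputs match, topping up with empty vector, then normalise stargazin to eluted bait.

You may still see little loss, because stargazin also binds PDZ1 and PDZ3. Include stargazin lacking its last four residues as your negative control.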